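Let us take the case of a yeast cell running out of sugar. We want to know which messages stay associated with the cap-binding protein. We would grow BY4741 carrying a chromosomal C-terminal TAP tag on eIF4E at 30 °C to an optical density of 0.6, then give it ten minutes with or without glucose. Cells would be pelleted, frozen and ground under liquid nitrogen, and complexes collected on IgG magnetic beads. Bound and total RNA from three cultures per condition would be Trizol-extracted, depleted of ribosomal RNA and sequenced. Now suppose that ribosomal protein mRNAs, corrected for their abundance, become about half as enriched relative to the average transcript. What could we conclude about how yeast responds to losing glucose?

Let's start with what we count: a message's share of the bead RNA divided by its share of total RNA. Ribosomal protein mRNAs decline quickly when glucose goes, but if the survivors bound eIF4E as before, both shares would fall together. Likewise, if every message lost eIF4E equally, enrichment would stay put. A halving therefore points to something selective.

Could the tag produce it? We have modified the cell's only copy of an essential protein, so normal growth would already argue that it works. The C-terminal tag leaves the cap-binding and eIF4G-binding sites in place, and it is present in both conditions. It would have to create a twofold effect specific to both starvation and one class of messages. A mild general change in activity is much likelier, and would largely cancel.

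Next we consider the pellet, where fed cells can exhaust the glucose around them. A long wait or a sugar-free wash would start starving our control, so we keep its glucose present and freeze promptly. That error would make the samples more alike, however, so it is a poor explanation for the difference we found.

We should also ask what the total RNA contains. Ribosomal RNA depletion retains decapped messages, which cannot bind eIF4E through a cap. To explain the whole effect, these would have to make up roughly half the remaining ribosomal protein mRNA. Xrn1 normally clears them quickly, so a partial contribution is more plausible, although our measurement does not tell us how the association was lost.

We can conclude that within ten minutes of losing glucose, yeast shifts eIF4E association away from ribosomal protein mRNAs relative to other messages, beyond their change in abundance. That fits a cell cutting its investment in ribosomes. The twofold figure is relative association, and does not measure absolute occupancy or translation rate.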